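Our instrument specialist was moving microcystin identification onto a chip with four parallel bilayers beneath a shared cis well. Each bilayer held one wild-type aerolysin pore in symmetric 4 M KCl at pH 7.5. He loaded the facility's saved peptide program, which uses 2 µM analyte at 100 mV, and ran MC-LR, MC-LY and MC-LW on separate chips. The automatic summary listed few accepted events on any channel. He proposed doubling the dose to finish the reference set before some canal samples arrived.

The usual response to a low count is to add analyte, but that assumes the pores are open and waiting. Aerolysin captures microcystins efficiently and can hold them for hundreds of milliseconds, on a chip just as in a conventional cell. Excess produces two-level blockades that often fail to clear, so overloaded channels can look idle in a summary. I recommend the following procedure.

1. Display each channel's raw current, and look for steps or prolonged loss of baseline.

2. Start with fresh electrolyte and pores. Use final cis concentrations of 50 nM for MC-LR and at most 25 nM for MC-LY or MC-LW. This is the most important change. Four pores do not need four times the concentration.

3. Set every channel to 160 mV for all three standards. At 100 mV, MC-LY and MC-LW occupy the pore too long to give enough events.

4. Verify that blockades have a single level and end at baseline. If they do not, dilute and recheck the voltage. If they do, extend the run as needed, even at less than one event per second.

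5. Let the software accept dwell times up to 10 seconds. Acquire over 500 events per congener from at least three pores.

6. Compute 100 × (I₀ − I)/I₀ from each channel's own open current, I₀, and blocked current, I. Expect populations within 40–60%. Fit Gaussians to blockades and exponentials to dwell times, and assign identity mainly by blockade because dwell times overlap.

7. Filter the canal water at 0.2 µm, dissolve KCl in it to 4 M, and try it without preconcentration. Dilute it if events step or stick. Confirm assignments by sequential spiking, since peaks may lie only two percentage points apart.

These loadings have limited supporting evidence, so check them with a brief dilution series on the chip before saving the new program.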